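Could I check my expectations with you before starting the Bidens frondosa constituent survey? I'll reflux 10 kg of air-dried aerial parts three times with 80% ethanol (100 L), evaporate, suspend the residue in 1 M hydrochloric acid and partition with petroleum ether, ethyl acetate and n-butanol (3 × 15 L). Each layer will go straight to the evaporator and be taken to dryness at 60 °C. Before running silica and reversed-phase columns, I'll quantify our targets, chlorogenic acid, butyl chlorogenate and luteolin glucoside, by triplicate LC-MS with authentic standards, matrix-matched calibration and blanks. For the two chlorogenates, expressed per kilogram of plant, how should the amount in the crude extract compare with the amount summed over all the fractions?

Partitioning alone would conserve each compound, so I'm wondering whether the butanol could react with anything. Wet butanol will carry a good deal of HCl out of that aqueous layer, along with the chlorogenic acid that ethyl acetate leaves behind. You then concentrate about 45 L at 60 °C without neutralising it, probably over hours. That combines a carboxylic acid, excess alcohol, strong acid and water removal, which are Fischer esterification conditions. They would not readily explain a butoxyethyl compound, which needs an extra two-carbon unit, but they will make butyl chlorogenate.

Your blanks lack the precursor, and good calibration will simply measure the new ester accurately. I'd suspend the residue in water instead, or remove the acid before evaporating, and judge natural occurrence from the crude extract.

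As written, expect the summed fractions to contain less chlorogenic acid and considerably more butyl chlorogenate per kilogram than the crude extract, which may have none of the ester. Their combined molar amount should be similar or somewhat lower, allowing for hydrolysis and handling losses.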